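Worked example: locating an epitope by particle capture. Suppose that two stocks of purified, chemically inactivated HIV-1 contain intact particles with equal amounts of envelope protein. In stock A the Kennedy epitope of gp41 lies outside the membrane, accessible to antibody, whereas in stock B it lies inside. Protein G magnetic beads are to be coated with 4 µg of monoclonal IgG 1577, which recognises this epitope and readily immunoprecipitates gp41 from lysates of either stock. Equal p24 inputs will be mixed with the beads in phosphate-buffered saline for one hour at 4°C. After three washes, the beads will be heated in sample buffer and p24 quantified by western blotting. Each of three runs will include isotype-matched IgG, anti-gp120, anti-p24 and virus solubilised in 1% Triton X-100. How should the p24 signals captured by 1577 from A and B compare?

Consider what a particle from stock A experiences. It spends an hour in cold, isotonic buffer without detergent, so its membrane stays closed around its p24. When it meets a bead, an exposed Kennedy epitope binds 1577, and other spikes on that face can then engage neighbouring antibodies. One tethered particle brings along roughly a couple of thousand p24 molecules. A particle from B makes the same collisions, but IgG cannot cross its membrane, so it leaves with the supernatant.

The vulnerable time for the A particle is washing, when a released particle could be lost. To erase the difference, nearly all attachments would have to fail within those few minutes. HIV-1 carries few spikes, so some particles may hang by only one, but even a trimer offers several epitopes, the dense antibody coat favours rebinding, and cold generally slows dissociation. You also know that 1577 holds gp41 through an immunoprecipitation. Some loss is plausible, but near-total loss is unlikely.

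The B particle could mislead you if it ruptured and exposed its epitope while retaining p24. However, your stocks start intact, and cold saline and magnetic collection are gentle. Appreciable breakage should also show up as capture by anti-p24 without detergent. The particle is only deliberately disrupted in hot sample buffer, after capture has been decided.

You should therefore see clearly more p24 captured by 1577 from A than from B, with B at or near the isotype background. Anti-gp120 should capture both stocks similarly, although A's signal with 1577 need not match it. Anti-p24 should recover little from intact particles and plenty after Triton. In Triton, 1577 will bind gp41 from both stocks but should bring down little p24, because the membrane linking them has dissolved.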